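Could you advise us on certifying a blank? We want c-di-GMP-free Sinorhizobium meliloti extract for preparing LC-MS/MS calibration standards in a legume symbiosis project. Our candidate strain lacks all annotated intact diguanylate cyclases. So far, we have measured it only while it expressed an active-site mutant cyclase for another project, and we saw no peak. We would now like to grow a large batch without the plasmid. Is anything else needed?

Hold off, because the dead cyclase may be hiding a pool as large as wild type's. Evidence is mixed and may not extend to rhizobia, so check directly. Compare your strain carrying empty vector or mutant with empty-vector wild type, matching inducer, antibiotics and harvest phase. The empty-vector deletion reading is your baseline. If it shows c-di-GMP, seek pseudogenes with catalytic domains intact beyond premature stops, test them by expression, and delete active ones. If it is undetectable, state the limit, then verify the plasmid-free batch under its own growth conditions.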